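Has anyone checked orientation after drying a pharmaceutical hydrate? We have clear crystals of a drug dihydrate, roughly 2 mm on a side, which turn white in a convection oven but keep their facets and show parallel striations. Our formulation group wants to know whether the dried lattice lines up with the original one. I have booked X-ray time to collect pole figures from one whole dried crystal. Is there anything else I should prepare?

Measuring one whole crystal is customary, but its interior may dry differently from its surface. Gypsum that size becomes randomly oriented bassanite beneath aligned needles, apparently because trapped water dissolves and redeposits material despite ventilation. Micrometre gypsum grains keep their orientation.

Your compound needs its own test. Grind some to micrometre size before drying, confirm that it remains the dihydrate, and heat it beside an intact crystal. Examine several grains by brief, low-dose electron diffraction, watching for damage. Single-crystal product spots from formerly single grains support inheritance even if the large crystal gives rings.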